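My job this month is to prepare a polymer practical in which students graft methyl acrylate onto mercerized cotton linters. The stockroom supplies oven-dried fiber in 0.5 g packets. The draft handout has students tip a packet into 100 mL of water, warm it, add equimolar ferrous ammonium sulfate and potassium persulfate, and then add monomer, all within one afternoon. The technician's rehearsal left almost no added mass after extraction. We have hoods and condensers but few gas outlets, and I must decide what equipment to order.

Before ordering gas manifolds, I should change what happens the day before class. The handout sends oven-dried linters straight into the reaction, probably with their pores closed. Nitrogen cannot fix that, and this initiator can work well in air under a condenser. Letting the fiber swell again can make the difference between a barely detectable gain and one amounting to most of the starting weight.

I will ask for each packet to be stirred slowly in its 100 mL of water for 24 hours at room temperature. Students will receive that flask, water included. They will keep the equimolar initiator, allowing 10–15 minutes at 40 °C, then slowly add distilled monomer to 0.24 mol/L and heat for two hours at 55–65 °C in the hood. Final dry weighings must wait until after washing and 72 hours of acetone Soxhlet extraction.

I cannot be sure that cotton needs the same time as peel cellulose. I will therefore rehearse duplicates with no soak, one day and longer, and put the time at which percentage gain flattens into the handout. For now, my order is for stir plates.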